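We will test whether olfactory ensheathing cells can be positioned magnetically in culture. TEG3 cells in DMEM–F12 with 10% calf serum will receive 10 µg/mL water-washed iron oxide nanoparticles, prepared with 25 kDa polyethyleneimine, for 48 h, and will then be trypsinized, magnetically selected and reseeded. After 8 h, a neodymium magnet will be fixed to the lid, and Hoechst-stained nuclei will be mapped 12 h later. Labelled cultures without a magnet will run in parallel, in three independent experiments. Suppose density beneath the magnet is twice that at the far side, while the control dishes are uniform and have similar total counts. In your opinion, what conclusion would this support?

Polyethyleneimine can damage membranes, so I would first consider whether selective cell loss could mimic positioning. Washing should remove much of the free polymer, your dose is modest, and the controls carry the same label through the same trypsinization and selection. To create this pattern through death alone, the magnet would have to eliminate about half the cells on the far side, where its field is weakest. Similar total counts argue against that, and Hoechst added at the endpoint cannot have driven the distribution.

The other question is how the cells moved. After 8 h most should be attached, but an overhead magnet could also collect loosely attached or dividing cells. Crawling would cover roughly a millimetre or less in 12 h, so redistribution over much longer distances would suggest some transport through the medium. Either route still counts as magnetic positioning.

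I would conclude that the magnet can concentrate nanoparticle-labelled TEG3 cells in culture, giving about a twofold density difference between the near and far regions within 12 h, without evident net cell loss relative to labelled controls. You would need time-lapse imaging only if you also want to claim directed migration.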